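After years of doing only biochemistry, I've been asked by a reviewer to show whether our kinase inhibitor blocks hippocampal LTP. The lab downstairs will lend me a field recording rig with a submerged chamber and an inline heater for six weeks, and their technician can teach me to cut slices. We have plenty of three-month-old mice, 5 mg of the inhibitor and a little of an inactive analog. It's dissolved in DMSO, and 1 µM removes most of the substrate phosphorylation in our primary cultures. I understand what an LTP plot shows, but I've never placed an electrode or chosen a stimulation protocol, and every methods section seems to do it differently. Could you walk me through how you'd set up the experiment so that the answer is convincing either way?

I'd compare vehicle, inhibitor and inactive analog at Schaffer collateral synapses in CA1, blinded and interleaved within each mouse. Spend the first two weeks getting reliable control LTP.

Cut 400 µm slices, rest them for at least 90 minutes, and perfuse with carbogenated ACSF at 2 to 3 mL/min and 30 to 32°C. Place both electrodes in stratum radiatum, about 400 µm apart. Deliver 0.1 ms pulses every 30 seconds, set to give 40% of the maximal field EPSP slope.

After 20 stable baseline minutes, give theta bursts (ten bursts at 5 Hz, each four pulses at 100 Hz) three times, 20 seconds apart. Record for an hour, expecting roughly 130 to 160% of baseline. If that's unreliable, try two one-second 100 Hz trains.

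Apply 1 µM compound from at least 30 minutes before induction, matching DMSO at 0.1% or less. First blot treated slices for substrate phosphorylation, using your planned exposure time, temperature and flow, since tissue may need more drug and a negative result requires proof of inhibition. Some drugs take over an hour to act fully in thick slices, so if inhibition is weak, try 60 and 90 minutes and pretreat for as long as it takes to level off. Check that wash-in leaves baseline transmission unchanged, and that 50 µM D-AP5 blocks your LTP.

Plan on about eight mice, comparing slopes at 50 to 60 minutes with mouse as the unit and reporting confidence intervals. Set exclusions beforehand, such as baseline drift above 10%. Recirculating 30 to 50 mL will stretch your analog.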